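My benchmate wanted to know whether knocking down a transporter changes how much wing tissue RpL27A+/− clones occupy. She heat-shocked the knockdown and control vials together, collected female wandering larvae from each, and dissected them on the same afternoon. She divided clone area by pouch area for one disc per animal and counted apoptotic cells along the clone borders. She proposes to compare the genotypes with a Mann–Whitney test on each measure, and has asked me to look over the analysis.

Her analysis can go ahead as planned. The thing I check in any Minute coverage comparison is whether the groups could contain different proportions of males and females. Minute cells occupy considerably less of the pouch in males, even though border apoptosis shows no detectable sex difference. With unsexed larvae, a knockdown sample that happened to be rich in females could therefore pass for a rescue.

She collected females for both genotypes, so the male fraction is zero in each group and cannot contribute to a difference. There is nothing to split or adjust, and she does not need to add males to answer her question. Her controls also shared the heat shock, which takes care of variation between batches.

She should run the test on the per-disc coverage values and report the effect size, then do the same for the fraction of border loser cells that are apoptotic. Any coverage difference can be read as an effect of the knockdown in females, and the border counts will show whether competitive death changed too.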